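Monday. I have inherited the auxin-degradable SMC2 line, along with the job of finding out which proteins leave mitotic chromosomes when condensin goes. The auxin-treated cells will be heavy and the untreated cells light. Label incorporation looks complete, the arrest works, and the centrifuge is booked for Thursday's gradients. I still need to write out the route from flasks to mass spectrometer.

I should purify the two sets of chromosomes separately and combine them by DNA mass. Without condensin they probably break more easily, so pooling cells could cost me about half the treated chromosomes relative to controls. That would resemble protein loss, and rescaling to histones might just make background look enriched.

I will measure each concentration c by PicoGreen before adding SDS, then take volume m/c for the same mass m. If the core histones come out balanced, I will calculate log2(R_protein/R_H4), with R as heavy/light, to remove the remaining mixing error.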